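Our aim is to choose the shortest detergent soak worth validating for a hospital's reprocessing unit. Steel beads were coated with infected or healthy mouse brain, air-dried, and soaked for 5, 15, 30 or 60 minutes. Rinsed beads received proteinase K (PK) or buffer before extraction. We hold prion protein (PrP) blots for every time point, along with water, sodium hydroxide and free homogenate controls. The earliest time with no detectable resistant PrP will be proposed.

A quick search for downshifted bands could recommend too short a soak, because resistant PrP digested on steel may persist faintly at its undigested height. We will first verify that both water-treated bead types show PrP without PK, that digestion empties the healthy bead and homogenate lanes, and that infected homogenate shifts. Any soak leaving PrP on digested infected beads will then fail, regardless of band position. Support for this pattern is narrow, so we will check it in our water controls. The earliest consistently blank time proceeds to bioassay.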